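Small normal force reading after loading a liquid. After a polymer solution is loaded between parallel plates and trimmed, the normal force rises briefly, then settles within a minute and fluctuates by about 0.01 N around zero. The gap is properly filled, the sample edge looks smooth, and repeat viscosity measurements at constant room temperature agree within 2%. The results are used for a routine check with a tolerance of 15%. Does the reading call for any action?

No action is needed. Closing the gap and trimming briefly stress the liquid, and the force decays as it relaxes. A fluctuation of about 0.01 N around zero is consistent with ordinary sensor noise, and your 2% repeatability is comfortably inside the 15% tolerance.

Carry on with the same loading procedure, allowing a minute or two for settling before each measurement.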